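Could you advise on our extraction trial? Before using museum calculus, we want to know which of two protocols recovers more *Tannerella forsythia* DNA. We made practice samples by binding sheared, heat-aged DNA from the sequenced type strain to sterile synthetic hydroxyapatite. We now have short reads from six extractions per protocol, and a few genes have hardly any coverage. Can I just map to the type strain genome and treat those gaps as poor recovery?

Coverage gaps appear when DNA goes unrecovered or when the source organism never had the gene. In real calculus, *Candidatus* Tannerella abscondita can map as *T. forsythia* while lacking prtH and forsylisin, so assembly and average nucleotide identity must come first. Your only input was the reference strain itself, so go ahead. Subsample libraries to equal read counts, map, remove duplicates, and mask repeats. Compare unique coverage and fragment lengths alongside extract yields, treating the gaps as technical losses. Plot coverage against GC content, since short AT-rich fragments are easily lost.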